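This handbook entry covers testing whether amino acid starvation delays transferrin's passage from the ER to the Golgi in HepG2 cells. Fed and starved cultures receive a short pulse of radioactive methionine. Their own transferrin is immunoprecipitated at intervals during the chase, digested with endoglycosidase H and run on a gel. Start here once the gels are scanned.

1. Check whether the cargo needs releasing. Starvation may slow the unhooking of biotin-triggered reporters and mimic an export defect, so those assays need support from another release mechanism and an endogenous cargo. This transferrin is endogenous and never held, so proceed as usual.
2. Divide resistant signal by total signal at each time, including secreted protein. Resistance marks Golgi processing, and using fractions allows for reduced synthesis.
3. Compare times to half-maximal resistance across independent experiments. Report the result for transferrin, because other cargoes may differ.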